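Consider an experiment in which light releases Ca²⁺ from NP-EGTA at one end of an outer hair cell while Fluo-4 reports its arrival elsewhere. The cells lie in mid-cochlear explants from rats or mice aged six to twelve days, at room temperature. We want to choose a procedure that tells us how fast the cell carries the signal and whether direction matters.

Each frame records dye that has bound Ca²⁺ in competition with the cage and the cell's own buffers. If the rising front reaches position x₁ at time t₁ and x₂ at t₂, its speed is v = |x₂ − x₁|/(t₂ − t₁). Because buffers alter spread, v describes the cytosol as it stands during the recording.

The obvious way to deliver the reagents, a basal whole-cell pipette with Cs⁺-based solution, opens that cytosol to an outside reservoir. In these cells it gives apex-to-base speeds about one third of those in intact, AM-loaded cells. Patched cells also carry signals faster toward the apex, while intact cells show little preference, though few cells support this directional contrast.

Fresh chelator might slow signals heading toward the pipette. Alternatively, general buffering or washout might slow spread while basal stores supply a true asymmetry. Both accounts of the slowing involve pipette exchange, so both lead to the same procedure.

1. The reagents must cross an unbroken membrane, so use NP-EGTA AM and Fluo-4 AM. Bring 4 mM DMSO stocks to 20 µM in DMEM with 250 µM sulfinpyrazone just before a 40 min incubation at 37°C.
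2. The signal must come from healthy cells, so rinse three times in L-15, image at once at 22–24°C, and exclude swelling or blebbing. Use 470/40 nm excitation and 525/50 nm emission, with confocal optics where background demands them.
3. The front needs a defined origin, so confine a 355 nm, 5–150 ms flash to about 5 µm at either pole.
4. Resting brightness varies, so plot each pixel's ΔF/F₀ against axial position and time.
5. Large responses probably saturate the dye, which could inflate v and hide asymmetry. Weaken the flash until plateauing responses are clearly smaller, and report v against amplitude if it changes.

Finally, calculate v separately for apical and basal flashes in these intact cells, and compare the two to assess directionality.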